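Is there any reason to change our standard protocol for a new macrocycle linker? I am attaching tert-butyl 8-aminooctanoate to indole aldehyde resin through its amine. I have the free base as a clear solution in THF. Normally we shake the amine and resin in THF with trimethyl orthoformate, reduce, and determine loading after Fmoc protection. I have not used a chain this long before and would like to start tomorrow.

Go ahead with your standard protocol. Trouble arises with unprotected ω-amino acids that barely dissolve in THF or dichloromethane. Those call for 3:2 acetic acid/methanol, where abundant 3 Å molecular sieves, removed before reduction, tend to give much better loading than orthoformate. Your linker is an ester and is already dissolved in THF, so you have no need for that solvent, and the preference for sieves cannot be assumed to carry over. Condense with orthoformate, reduce as usual, and use your normal Fmoc reading to decide how much resin to weigh.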